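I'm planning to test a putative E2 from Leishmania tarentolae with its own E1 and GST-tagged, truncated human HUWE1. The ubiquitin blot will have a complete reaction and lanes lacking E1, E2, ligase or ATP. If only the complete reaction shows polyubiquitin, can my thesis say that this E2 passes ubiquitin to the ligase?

You need two more controls. Truncated HUWE1 can give exactly that pattern with a Leishmania variant lacking a catalytic cysteine, although the evidence is thin and the cause unknown. First, mix your E2 with only E1, ubiquitin and ATP, and check for an upshifted band that disappears when reduced. Second, purify its catalytic cysteine-to-alanine mutant separately, verify folding, and give it a lane on your blot at the wild type's concentration. Claim transfer if the wild type charges and makes product while the mutant makes none. If the mutant smears too, leave the claim out.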